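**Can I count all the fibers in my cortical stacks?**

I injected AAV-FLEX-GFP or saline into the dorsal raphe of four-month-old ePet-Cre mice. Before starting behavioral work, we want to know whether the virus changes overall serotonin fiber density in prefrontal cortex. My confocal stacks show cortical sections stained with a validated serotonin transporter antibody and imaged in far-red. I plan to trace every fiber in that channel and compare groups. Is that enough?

Yes, trace all the transporter-positive fibers, using the same criteria in both groups and with the group labels hidden. Divide their total length by the sampled tissue volume, average the stacks within each mouse, and compare groups with the mouse as the unit. Match cortical layers, imaging depth and acquisition settings, and include both groups in each staining batch.

Counting everything becomes a problem when viral GFP is taken as proof that an axon is serotonergic. FLEX vectors can express in cells without Cre, so a map drawn from GFP needs the axons in each field confirmed with transporter and serotonin staining.

Your fibers are already identified by the transporter antibody. A non-serotonergic neuron that happens to make GFP adds nothing to the far-red channel, and your mice are long past the first two weeks or so of life, when neurons outside the raphe also express the transporter. You therefore need no extra colocalization step. Go ahead, and report the difference in transporter-positive fiber density with its confidence interval.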